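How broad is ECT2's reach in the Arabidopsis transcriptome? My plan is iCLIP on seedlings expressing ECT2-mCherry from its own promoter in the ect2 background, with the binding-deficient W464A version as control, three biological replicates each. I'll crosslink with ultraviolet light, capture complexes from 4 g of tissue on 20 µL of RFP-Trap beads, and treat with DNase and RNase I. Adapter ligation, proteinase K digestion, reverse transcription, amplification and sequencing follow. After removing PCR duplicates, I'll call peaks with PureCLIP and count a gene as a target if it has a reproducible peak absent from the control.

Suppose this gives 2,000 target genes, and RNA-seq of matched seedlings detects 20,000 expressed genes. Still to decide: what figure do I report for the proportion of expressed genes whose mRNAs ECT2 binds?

The arithmetic gives 2,000/20,000, or 10%, but that assumes a bound mRNA would have produced a peak wherever RNA-seq could detect it. Ultraviolet crosslinking captures only a small fraction of contacts, especially in pigmented tissue, and more are lost during capture, ligation and reverse transcription. A reproducible peak needs several independent molecules at one site, while transcript abundance spans orders of magnitude. A scarce mRNA can therefore be well occupied and still yield nothing. The W464A control and replicate filter remove false positives but cannot recover these missed targets.

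The shortfall could easily be severalfold. I will bin genes by expression and plot the fraction with peaks, then subsample unique reads to see whether the target count is still rising. A plateau among abundant transcripts would give a better rough estimate, and HyperTRIBE would provide a check independent of crosslinking.

I will report that binding was detected for 10% of expressed genes, explicitly as a lower bound. The true proportion is probably considerably higher, and this experiment alone does not determine it.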